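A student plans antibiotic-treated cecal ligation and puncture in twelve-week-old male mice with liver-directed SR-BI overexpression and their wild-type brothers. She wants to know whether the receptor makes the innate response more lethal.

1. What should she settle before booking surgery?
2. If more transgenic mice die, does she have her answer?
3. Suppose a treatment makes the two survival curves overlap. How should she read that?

1. She should give both genotypes a steroid arm (glucocorticoid plus mineralocorticoid) and a vehicle arm. This is the first design to try, piloted because the treatment's effect on wild-type mice isn't established.

2. No. Such males have almost no adrenal lipid even before surgery, and their corticosterone rises too little during sepsis, although their adrenals hardly express the transgene. That shortfall probably costs lives.

3. Curves also meet when treatment harms the controls, as steroids can. She should report rescue only if treated transgenics outlive transgenics given vehicle.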